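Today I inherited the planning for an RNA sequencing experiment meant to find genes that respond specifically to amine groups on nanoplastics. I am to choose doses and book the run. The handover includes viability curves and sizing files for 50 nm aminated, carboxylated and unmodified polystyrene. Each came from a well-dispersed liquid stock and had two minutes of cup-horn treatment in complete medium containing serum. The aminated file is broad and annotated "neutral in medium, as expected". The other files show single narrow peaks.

My gene list will only mean something if the cells see similarly dispersed beads. At present, surface and clumping vary together, and no analysis of the reads could untangle them.

The annotation tempts me to accept the clumps as inevitable. However, losing charge need not make these beads aggregate immediately. The cup horn could be responsible, even though it suits the unmodified and carboxylated ones. That behaviour is documented only under narrow conditions, with no known mechanism, so I need to test it here.

First I will make paired aliquots of each type in complete medium, one sonicated and one just vortexed, and size them promptly with bead-free medium for reference. Should large peaks appear only after sonication, that step goes for that bead. Should both aliquots look poor, I will turn to medium, concentration and stock. I want polydispersity near 0.2 or below throughout, and mostly single beads by electron microscopy.

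Changing the preparation means redoing the viability curve before choosing doses. I will also dose from fresh suspensions and resize at harvest, because aminated beads drift towards clusters even after gentle mixing.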